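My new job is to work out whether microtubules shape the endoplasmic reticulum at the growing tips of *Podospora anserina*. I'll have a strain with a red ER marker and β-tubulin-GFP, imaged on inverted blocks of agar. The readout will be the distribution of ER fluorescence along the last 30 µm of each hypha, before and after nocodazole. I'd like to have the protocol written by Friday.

The natural first try is 20 or 30 µM for a few minutes, followed by a look at the ER. If nothing changed, though, I couldn't call the ER independent of microtubules. Bundles in these mounted hyphae outlast doses up to 175 µM, and at 350 µM they rapidly almost disappear. I shouldn't treat those numbers as exact, since they rest on looking at images without measuring them. Results also vary from lab to lab, so my first session goes to checking the tubulin channel.

I'll make a 30 mM stock in DMSO. Per millilitre of final solution, I need 1.0, 3.3, 5.8 and 11.7 µL for about 30, 100, 175 and 350 µM. I'll top each up to 11.7 µL of solvent, about 1.2%, and give the control the same. Control tips must keep their bundles, their growth and their normal ER. I'll also search for crystals, as I can't be sure of solubility at 350 µM.

For each dose I'll image right away and again 15 to 30 minutes later, choosing some tips at the surface and some deeper down. Success means an even green haze where the controls show bundles. If deep tips lag or clearing is slow, I'll thin the block or wait longer.

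During the experiment itself, I'll inspect tubulin in each tip before looking at its ER, because the drug may not reach all depths equally. Tips with remaining bundles get excluded, and I'll keep a tally of them.

If an ordinary dose clears my tips, that is the one I'll use. If only 350 µM does, I'll use it with a washout to check recovery, because I don't know whether it harms the cells, and sick cells could rearrange their ER too. Only cleared tips will go into the ER profiles.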